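A hasty reader, seeing a protein lose its partner 14-3-3 in cells when its last residue is deleted, would conclude that the residue is essential for contact. Yet the contact is only moderately weakened. The deletion also hinders the addition of a phosphate that binding requires, and two defects pass for one.

The gene regulator YAP sets a similar trap. Its S94A mutation is used to disconnect one partner, TEAD, but loosens another, SRF, as well. In mammary cells, responses vanish that never needed TEAD. Both mutations do more damage than their users intend.

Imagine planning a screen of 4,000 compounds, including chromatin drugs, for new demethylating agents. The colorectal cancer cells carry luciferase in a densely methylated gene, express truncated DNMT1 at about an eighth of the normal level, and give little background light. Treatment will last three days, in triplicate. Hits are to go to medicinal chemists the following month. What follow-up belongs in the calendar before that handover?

Here too, a protein has been cut down with one function in mind, although its other functions depend on the same molecule. Methylation is the advertised function, like YAP's hold on TEAD. The overlooked one, like its hold on SRF, is DNMT1's recruitment of enzymes that repress genes through histones. That is probably weakened, though the explanation is unproven. Unlike the earlier defects, this one stays hidden until a drug arrives, so the chemists could spend months refining compounds that never demethylate anything.

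In such cells, a gene can keep its methylation while its silencing is compromised. Inhibitors of the histone-directed repressors EZH2, EED or class I HDACs can each lift the reporter roughly tenfold or more with methylation unchanged. So reserve time for 72-hour dose series beside parental cells, which respond far less, normalising each line to its own vehicle. Consider a counterscreen in cells low in UHRF1, a methylation cofactor, where these drugs also do much less. Above all, book bisulfite sequencing of the promoter, and hand over only hits that lower its methylation.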